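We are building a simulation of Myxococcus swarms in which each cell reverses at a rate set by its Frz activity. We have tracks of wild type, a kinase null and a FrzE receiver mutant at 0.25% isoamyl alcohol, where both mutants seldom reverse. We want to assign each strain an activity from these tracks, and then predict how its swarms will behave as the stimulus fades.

Start with how a count arises. Dose and genotype set a signal S, and the cell converts that signal into a reversal rate f(S). Over a tracked time T, the expected count is N = T × f(S). Thus N/T estimates f(S), and it identifies S only if each rate corresponds to one signal level.

Here that condition appears to fail. Switching is rare with too little signal, frequent with more, and apparently rare again in excess. Wild type, with its brake intact, levels off before that decline. A receiver mutant starts higher and can be pushed into it. Assigning this mutant the null's activity would predict continued silence as the stimulus fades, when it should resume reversing and overtake wild type. The procedure follows from this ambiguity.

1. Measure N cleanly. Stick-slip movements add false events, so accept only direction changes with a pole switch of fluorescent FrzS. Take frames about every 15 seconds for at least 10 minutes per cell.
2. Vary S through dose. Titrate every strain from zero through the wild-type plateau, roughly 0.15%, and on to your working dose. Sample densely near half the plateau dose and locate your own crossover.
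3. Lower S genetically, which is the key test. Delete the amplifier FrzZ in the receiver mutant and in wild type. If the receiver mutant's signal was excessive, its high-dose reversals should return to about the FrzZ single-mutant level. If it was insufficient, lowering it further should give no rescue.
4. Raise S without alcohol. Hyperactive FrzCD alone gives frequent reversals, so a sharp drop on adding the receiver mutation cannot be alcohol toxicity.
5. Give the simulation each strain's measured curve, allowing it to fall. If the tests agree, rank the receiver mutant's activity above wild type.

That ranking is a genetic inference. The mechanism of collapse is unresolved, so these data justify neither exact values of S nor a particular equation for f.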